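When measuring seeded microtubule growth with purified tubulin, you would usually run a mutant beside wild type at the same concentrations and expect an assembly-favoring mutant to grow faster. Such a mutant can instead give no usable seeded growth there, even when the protein is active.

Yeast β-T238A nucleates excessively at wild-type concentrations but is measurable at roughly threefold lower ones, where wild type does not grow. Pure yeast α-V410A shows no dynamics on porcine GMPCPP seeds at 30°C from roughly 0.1 to 1.5 µM, though the evidence for this is anecdotal. One guess is that it assembles or aggregates away from the seeds. Another is that it cannot start growth on those seeds.

The usual comparison is still right whenever both proteins grow at the same concentrations, and assembly-favoring mutants such as Drosophila β-Y222F and human α-E254D and α-E254Q can be measured pure.

First check where your mutant grows by running a pure-mutant dilution series from the wild-type window to well below it, beside a wild-type control. If seeds elongate, try measuring the mutant pure across its own window. If the two windows do not overlap, compare the fitted slopes of growth rate against concentration.

If no concentration works, start with a 1:1 blend of mutant and wild type, which is useful under either explanation. Compare it with pure wild type at matched total concentrations, chosen so that the wild-type half alone cannot sustain growth. For yeast tubulin under the conditions above, use totals of 0.5, 0.7 and 0.9 µM. Wild type shows no dynamics below roughly 0.5 µM, although that threshold is anecdotal. Controls are cheap, so include wild type alone at 0.25, 0.35 and 0.45 µM.

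The blend is working if it grows from seeds while its wild-type half alone does not. A 1:1 V410A blend grows faster than wild type at matched totals, with about twice the slope. Whether blending works for other mutants or ratios, or is better than changing the seeds, isn't established.

If the pure mutant has a usable window, measure it there. If it has none, blend it and report the rates as those of the blend.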